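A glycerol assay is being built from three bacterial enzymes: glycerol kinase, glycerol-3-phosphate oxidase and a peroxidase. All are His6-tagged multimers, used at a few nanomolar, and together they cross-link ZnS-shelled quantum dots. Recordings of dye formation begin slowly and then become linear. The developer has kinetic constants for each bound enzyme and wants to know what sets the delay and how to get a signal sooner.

Load the dots in reaction order, mixing gently and allowing 10 minutes per enzyme. The reasoning starts with the delay.

The kinase supplies intermediate at rate v0. In bulk solution, downstream enzyme j keeps pace when v0 = Vj·Sj/(Km,j + Sj), where Vj is its maximum rate and Km,j its Michaelis constant. Its substrate must therefore accumulate to Sj = v0·Km,j/(Vj − v0). Dividing the summed pools by v0 gives the lag, τ = Σ Km,j/(Vj − v0), provided every Vj exceeds v0.

Transfer between neighbors partly bypasses those pools. Because tags attach quickly and firmly, successive arrivals probably become neighbors. Premixing surrenders that control and tends to give less flux. Reverse loading tends to give the least, although this argument alone does not predict that. Supplying a third of the dots before each enzyme, with additions 10 minutes apart, may help further.

The geometry is inferred and laboratories disagree, so test both schemes against premixed and particle-free triplicates, unshaken, with matched enzyme concentrations and final incubations. Extrapolate each linear segment to the time axis. An intercept below τ supports channeling.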